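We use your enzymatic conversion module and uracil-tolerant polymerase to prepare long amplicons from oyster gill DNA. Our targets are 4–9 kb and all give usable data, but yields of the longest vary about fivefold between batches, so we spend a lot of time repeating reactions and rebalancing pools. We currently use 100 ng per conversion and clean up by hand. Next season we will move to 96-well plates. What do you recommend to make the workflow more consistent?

I'd standardize the DNA going in and move to magnetic bead cleanups with master mixes. The longest targets are the most sensitive to template breakage and recovery, so those are the likeliest sources of your variation.

Keep the 100 ng input, measured by fluorescence, and aim for DNA mostly above 20 kb. Freeze gill promptly and use one extraction method. Oyster mucus carries inhibitory polysaccharides, so add a CTAB cleanup if diluted samples amplify better.

During conversion, use freshly diluted iron solution, respect the storage limit on reconstituted TET2 buffer, and chill immediately after denaturation. Keep bead ratios and timings fixed, mix with wide-bore tips, and elute for 10 minutes at 37 °C without letting the beads overdry.

For the longest targets, compare your current extension temperature with 60, 62 and 65 °C at 1–2 minutes per kb, because converted DNA is AT-rich and often amplifies better cooler. Run these targets separately, in duplicate. If they stay weak even from intact DNA, try replacing half the dCTP with 5-methyl-dCTP, which can help long deaminated templates amplify. The benefit for your targets is uncertain, so compare with standard dNTPs and check that your sequencing tolerates methylated products.

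Put a blank and an aliquot of one reference DNA on every plate, plus previously converted reference at the PCR step. If only the freshly converted reference drops, look at conversion or cleanup. If both drop, look at PCR.

Pilot 24 samples, including edge wells, then quantify products and pool by molarity. Any target that stays erratic is best split into two overlapping amplicons.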